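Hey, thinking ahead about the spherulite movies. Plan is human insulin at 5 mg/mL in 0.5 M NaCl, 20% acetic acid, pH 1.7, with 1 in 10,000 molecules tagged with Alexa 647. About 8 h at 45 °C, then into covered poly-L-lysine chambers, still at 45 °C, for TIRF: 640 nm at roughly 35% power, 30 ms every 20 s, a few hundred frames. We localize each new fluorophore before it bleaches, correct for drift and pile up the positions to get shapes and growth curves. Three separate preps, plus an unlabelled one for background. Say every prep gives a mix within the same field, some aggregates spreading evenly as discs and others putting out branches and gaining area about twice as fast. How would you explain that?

Each tagged insulin that joins an aggregate stays put, gets localized and then bleaches, so your accumulated positions record where and when material was added near the glass. With only one molecule in 10,000 tagged, the assembly is essentially that of ordinary insulin. Spherulites grow by fibrils lengthening at their ends and by new fibrils arising on existing ones, so their outlines reflect how those growth sites are distributed.

I'd explain your mix as two growth modes coexisting under the same conditions. In the discs, growth sites are spread evenly around a core, and a compact front advances in all directions. In the branched aggregates, growth runs along a few preferred directions, and each new branch adds exposed ends with room to extend. That would plausibly let them gain area twice as fast, even if individual fibrils lengthen at the same speed. Which mode an aggregate takes could be set by the structure of its early core, although the movies alone wouldn't establish that.

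Could the surface or the laser be creating the difference? Neighbours in one field share the coating, solution, temperature and drift, and the laser is on only 0.15% of the time, so that seems unlikely, especially across three preps. I'd report isotropic and branching growth, with separate curves and a roughly twofold difference in area growth rate. If branching drives it, the curves should steepen as new branches appear.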